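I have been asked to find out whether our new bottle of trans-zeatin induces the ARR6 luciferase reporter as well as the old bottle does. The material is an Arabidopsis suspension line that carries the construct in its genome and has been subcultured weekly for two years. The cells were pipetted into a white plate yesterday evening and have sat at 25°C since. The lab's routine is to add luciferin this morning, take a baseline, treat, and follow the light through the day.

An overnight wait before a cytokinin luciferase assay makes me pause, because it causes trouble in freshly transfected suspension protoplasts. There, newly delivered plasmid is expressed without hormone, and the enzyme that piles up by morning probably conceals most of the induction. With that material I would add luciferin about six hours after transfection and hormone at seven.

These cells, however, have carried an integrated reporter for two years. No DNA went in yesterday, so plating did not start a wave of plasmid expression. Basal production and breakdown of luciferase have had many generations to settle. There is no early window after transfection to catch, and I can use the plate as planned.

1. I will assign at least four wells each to mock, old stock and new stock, spreading the groups across the plate.
2. I will add our usual amount of D-luciferin to every well and read every 5 minutes for an hour, or longer if the light is still settling.
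3. Before treating, I will check that the three groups have similar baselines, since uneven pipetting of cell clumps could look like a difference between bottles.
4. I will add each stock to 1 µM, give the mock wells the same amount of solvent, and restart the reader immediately.
5. I will record through the day and integrate every curve over the same period after treatment.
6. For each bottle, I will divide the mean treated area by the mean mock area to get fold induction. I will also subtract the mock area to get the activity due to hormone.

Then I can judge the difference between bottles against the scatter among wells. If they agree, I will confirm it with a dilution series, because a saturating dose could make a weaker stock look normal. The overnight settling step stays in the routine.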